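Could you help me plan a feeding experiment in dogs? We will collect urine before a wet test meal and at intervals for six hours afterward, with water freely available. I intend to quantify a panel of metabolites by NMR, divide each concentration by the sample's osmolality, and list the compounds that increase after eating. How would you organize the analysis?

A reading that ignores dilution, once divided by osmolality, follows 1/osmolality: urine three times as dilute gives a false threefold rise. Expect this risk in your dogs. First run serial dilutions of pooled urine with water blanks, and plot each raw concentration against osmolality on logarithmic axes. If some signals are sinking into background, excluding those broadly unreliable analytes is the first thing to try, along with narrow-range ones unrelated to osmolality. Examine any that dilute properly before dropping them, since a real meal response can offset dilution. Divide only the quantifiable metabolites that pass.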